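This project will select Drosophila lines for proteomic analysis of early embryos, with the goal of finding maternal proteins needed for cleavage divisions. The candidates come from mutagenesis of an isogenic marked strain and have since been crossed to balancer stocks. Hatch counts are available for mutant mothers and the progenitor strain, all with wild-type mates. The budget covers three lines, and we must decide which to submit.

Selection will rest on embryo staging against two controls. An inbred progenitor can lose around half its eggs, so choosing lines that hatch worse than it could discard real cleavage mutants. Choosing against balancer sisters alone could spend the budget on background defects.

We will cross mutant, sister and progenitor females to one wild-type stock and first compare hatching between the controls. Short collections, totaling at least 150 eggs per cross, will be fixed near 50 and 90 minutes, stained with DAPI and scored for mitotic cycle.

Cycle will be modeled by ordinal logistic regression on maternal genotype and collection time. The three pairwise P values, smallest first, will face thresholds of 0.0167, 0.025 and 0.05, stopping at the first failure.

We will then refit after removing the progenitor's arrest stage from every genotype. Limited evidence points to cycle 1, which our slides will check. Both fits and the excluded fractions will be reported.

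A line qualifies if its controls then agree and its embryos lag both. The three most delayed qualifiers will proceed. Lines arresting at the progenitor's stage will await outcrossing or transgenic rescue.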